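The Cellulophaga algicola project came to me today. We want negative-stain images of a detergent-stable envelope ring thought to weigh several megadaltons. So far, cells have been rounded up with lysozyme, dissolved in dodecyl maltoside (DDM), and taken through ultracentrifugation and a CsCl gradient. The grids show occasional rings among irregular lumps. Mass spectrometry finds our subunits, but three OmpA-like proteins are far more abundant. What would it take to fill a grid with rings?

Those three proteins share a peptidoglycan-binding domain, which makes me suspect that scraps of wall are holding them together. Rounded cells do not prove that digestion finished. The resulting lumps could survive clarification and travel with the rings, so growing more cells would just give me more of both. I need to apply lysozyme once the wall is exposed and concentrated.

1. I will lyse washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% DDM, with nuclease and protease inhibitors.
2. I will clear debris at 10,000 × g (25 minutes, 4 °C), then spin the supernatant at about 140,000 × g (40 minutes, 12 °C).
3. The decisive step is to resuspend this pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and **0.5 mg/mL lysozyme for 15 minutes at 37 °C**.
4. Repeating the fast spin should bring down the rings and leave the liberated proteins above them.
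5. I will take up the pellet in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, add CsCl to 30% (w/v), and run a small swinging-bucket rotor at about 215,000 × g for 17 hours.
6. To remove CsCl, I will dilute each fraction in buffer with 500 mM NaCl and 0.5% DDM, pellet it and resuspend it.

Gels, grids and mass spectrometry will tell me whether our subunits now dominate. A subunit deletion mutant, if available, should lack the rings.

The wall explanation is an inference and support for this order is limited, so half of my first harvest will go through the old protocol. Because this organism comes from cold water, its complex may dislike 37 °C. If so, I will digest for longer at a lower temperature.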